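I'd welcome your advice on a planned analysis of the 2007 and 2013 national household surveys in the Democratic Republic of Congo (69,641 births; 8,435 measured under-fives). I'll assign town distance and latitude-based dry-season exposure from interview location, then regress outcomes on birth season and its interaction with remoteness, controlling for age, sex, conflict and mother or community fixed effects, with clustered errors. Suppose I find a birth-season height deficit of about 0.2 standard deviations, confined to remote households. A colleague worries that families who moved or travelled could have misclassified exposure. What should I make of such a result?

On its face, the result says that birth in the unfavourable season costs remote children about 0.2 standard deviations in height, while children near towns are protected.

Could movement produce that? Season is assigned from birth date and latitude, so a family would generally have to move a long way north or south to change it much. Short trips seldom matter, because households are surveyed where they live, and under-fives have had only a few years in which to relocate. Moves between village and town are more plausible, but they mix the remote and near-town groups, which tends to shrink the contrast. To create your pattern, migration would have to sort children by both birth season and height, and do so on a considerable scale. Nothing you describe suggests that, and your fixed effects already absorb stable differences between families or communities.

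The straightforward reading therefore holds. Provided the interaction itself is reasonably precise, report a birth-season deficit concentrated in remote households, noting that location misclassification would most likely make it a slight underestimate.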